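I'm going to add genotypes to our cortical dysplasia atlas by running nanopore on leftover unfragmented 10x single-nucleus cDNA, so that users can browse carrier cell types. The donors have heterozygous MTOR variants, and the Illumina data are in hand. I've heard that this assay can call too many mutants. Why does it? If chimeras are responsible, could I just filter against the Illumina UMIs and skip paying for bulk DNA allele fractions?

The excess can be about twofold to tenfold, but nobody has established its cause. Chimeras or errors in barcodes and UMIs might create spurious molecules. It is also possible that base errors or allele bias affect real molecules, and those would pass a UMI filter. So I can't argue my way out of measuring the bulk variant allele fraction (VAF).

For each donor, I'll call one set on barcodes alone and another that also requires an Illumina MTOR UMI match. Given balanced alleles, each should have a mutant fraction near 2 × VAF × mean(1 − 0.5^n), with n being the site's UMI count per genotyped nucleus. A severalfold overshoot in either means stiffer read and UMI cutoffs. An overshoot in the UMI-matched set also means repeating the VAF and running confirmed variant-free material.

The atlas will take its carrier types from UMI-matched calls, marked provisional wherever no VAF can be obtained. Any surviving mutant microglia get a DNA check before I consider removing them. I'll order the bulk measurements.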